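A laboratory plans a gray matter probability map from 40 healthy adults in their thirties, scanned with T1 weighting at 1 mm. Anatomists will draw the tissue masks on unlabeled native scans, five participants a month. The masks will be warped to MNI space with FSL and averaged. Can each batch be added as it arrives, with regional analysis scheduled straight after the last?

A standard brain enters the processing of every participant here. When a common reference helps to decide individual estimates, its errors enter them all, and taking the mean cannot cancel them. This happens when FSL's segmentation program, FAST, is given MNI tissue priors. Even as starting values they can bias its labels, and some bias survives in the average. Cohort priors for FAST are therefore built from age-matched, prior-free segmentations, then applied at both initialization and final classification.

For that bias to arise, however, the reference must have a say in which tissue a voxel contains. These masks are drawn by hand on unlabeled images, and MNI supplies only coordinates afterward.

The schedule can stand. Warp each batch, inspect the registrations as usual, weight all 40 participants equally, and begin the analysis after the eighth month.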